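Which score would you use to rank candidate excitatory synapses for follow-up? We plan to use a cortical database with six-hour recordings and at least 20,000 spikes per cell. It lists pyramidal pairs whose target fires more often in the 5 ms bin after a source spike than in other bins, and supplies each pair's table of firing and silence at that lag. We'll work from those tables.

Too few spikes is the usual fear, but 20,000 per cell is ample for ranking such simple tables. Lagged mutual information is the standard choice, although any score with a second contributor can promote the wrong candidates. An enzyme can seem to favour methylated pectin, for example, when the preparation's shorter chains are probably responsible.

For mutual information, that contributor is anticorrelation. Pairs in which a spike predicts silence can crowd the top ranks while being mostly unconnected, so one ordinarily separates them by sign. But that requires negative pairs among the candidates. Your database admits only pairs whose target fires more after a source spike, at the very bin width and lag you will score, so every correlation is positive.

Calculate mutual information directly from each table, sort from highest to lowest, and follow up the leading pairs as candidate synapses.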